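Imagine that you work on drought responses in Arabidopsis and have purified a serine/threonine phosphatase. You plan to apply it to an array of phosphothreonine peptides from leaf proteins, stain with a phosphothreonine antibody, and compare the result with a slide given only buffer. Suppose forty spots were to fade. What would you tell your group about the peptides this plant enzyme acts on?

Tell them you have forty candidates. You saw less antibody stick, and that alone does not show that phosphate left. With the tyrosine phosphatase XopH, even a catalytically dead mutant may make spots fade. The evidence there is thin, but you can check your own enzyme.

Run buffer, active enzyme and an equal concentration of catalytic mutant, each on two slides. Divide treated signal by buffer signal and subtract from one. Then hold every comparison to the same threshold, say 70%, even buffer against buffer.

Does buffer score hits, or do the duplicates disagree? Sort out staining and normalization first. Does the mutant score repeatedly? Try washing all slides with 6 M and then 3 M urea, twenty minutes each, before staining. If the signal returns, bound protein was hiding the epitope. If it stays low, test whether the mutant preparation makes product in solution.

And if only active enzyme scores? Then take those peptides into solution, beside a known substrate and a random non-hit, and award the name substrate to those whose product you measure.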